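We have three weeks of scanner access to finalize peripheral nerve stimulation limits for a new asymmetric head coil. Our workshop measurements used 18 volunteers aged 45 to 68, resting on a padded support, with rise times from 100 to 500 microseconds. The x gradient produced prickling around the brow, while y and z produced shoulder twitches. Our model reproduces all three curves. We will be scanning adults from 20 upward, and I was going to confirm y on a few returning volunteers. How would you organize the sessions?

Start with x and recruit afresh. A good y result cannot vouch for the axis that stimulates the brow, whose threshold could be over a third lower than your workshop and model values. It is unusually sensitive to both age and insertion depth, and your volunteers were older and never imaged.

Use the first week to recruit and begin testing 20–30 adults across your range, with plenty in their twenties. Put each in the real RF coil at maximum working depth, and take a localizer to record the glabella's distance from isocenter. Find first sensation at each rise time, narrowing in with small amplitude steps.

In the same visit, repeat with the head 2 and 4 cm toward the feet. Expect something like 20 mT/m more per centimeter, but trust your own slope, as evidence beyond one coil is lacking. Cover y and z with the remaining time.

Finally, run a logistic regression of felt versus unfelt pulses on amplitude, rise time, age and offset, including volunteers who never responded. Set limits below the predicted median for a fully inserted 20-year-old.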